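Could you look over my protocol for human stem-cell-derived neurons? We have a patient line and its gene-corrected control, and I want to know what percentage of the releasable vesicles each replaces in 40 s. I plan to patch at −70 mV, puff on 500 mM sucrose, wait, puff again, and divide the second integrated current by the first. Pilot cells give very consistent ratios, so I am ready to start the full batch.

Add a 5 mV hyperpolarizing step just ahead of each puff, and calculate access resistance as 5 mV over the capacitive peak. The first puff can leave that resistance about twice as high for the second, reducing the current and mimicking incomplete replacement. That estimate has little replication, so rely on your own readings. Consistent ratios offer no protection, since an artifact can be consistent too. Present patient recovery relative to control rather than as a percentage of vesicles replaced, after verifying that the lines have comparable amplitudes and resistance increases.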